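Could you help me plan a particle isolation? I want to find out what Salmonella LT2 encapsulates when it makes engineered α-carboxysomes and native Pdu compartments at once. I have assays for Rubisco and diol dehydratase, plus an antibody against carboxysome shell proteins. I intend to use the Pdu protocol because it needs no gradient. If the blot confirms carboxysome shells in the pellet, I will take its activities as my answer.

That shortcut would have you reporting, wrongly, that the cells assemble carboxysome shells without encapsulating Rubisco. A Pdu preparation from these cells contains carboxysome shell proteins and diol dehydratase activity, but no detectable Rubisco activity. The carboxysome procedure recovers particles of much the same size with the opposite activities. Your blot would be positive either way.

Set aside half the cells before lysis, and do your Pdu isolation on the remainder as usual. Sonicate the reserved cells in Tris, EDTA, magnesium and bicarbonate buffer containing 10% CelLytic B. Clear debris at 12,000 × g, collect particles at 47,000 × g, and resuspend them. Run them through 10–50% sucrose for 30 minutes at 105,000 × g and keep the 40% fraction. Resist merging the protocols to save time, as it isn't established that a hybrid recovers both populations.

Finally, test each preparation for both enzymes with the same amount of protein. Activity seen mainly in the gradient fraction is what your shortcut would have missed. Book the ultracentrifuge and do both isolations.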